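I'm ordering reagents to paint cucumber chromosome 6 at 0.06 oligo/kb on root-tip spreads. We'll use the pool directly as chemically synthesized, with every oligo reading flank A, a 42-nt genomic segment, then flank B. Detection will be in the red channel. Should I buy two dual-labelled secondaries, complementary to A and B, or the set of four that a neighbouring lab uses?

The thing to establish is whether your tube holds more kinds of binding site than your design shows. Copying DNA into duplexes creates a complement of every site, and detectors aimed at the originals miss those. That is why a PCR-made paint benefits from four secondaries: both strands land on the chromosome, and two secondaries leave half their flanks bare.

Your pool is never copied. Every molecule is a single strand carrying the same A and B, so the extra pair would have no probe flank to bind.

Buy the two complementary to your flanks, labelled at both ends. Denature them with the probe, hybridize overnight at 37°C, and wash as usual. Those two cover every flank you have.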